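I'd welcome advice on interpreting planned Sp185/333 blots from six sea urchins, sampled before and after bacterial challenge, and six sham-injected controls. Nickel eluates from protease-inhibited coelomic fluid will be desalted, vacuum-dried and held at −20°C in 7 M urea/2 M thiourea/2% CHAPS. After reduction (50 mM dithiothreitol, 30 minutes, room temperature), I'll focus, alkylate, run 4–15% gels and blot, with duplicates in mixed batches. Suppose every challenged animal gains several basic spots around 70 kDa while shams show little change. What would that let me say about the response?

Let's start with what separates a post-challenge sample from its baseline, besides the response. The baseline may spend longer in urea, and carbamylation moves proteins towards the acidic end, so older samples could lose basic spots that later samples seem to gain. But cyanate forms slowly at −20°C, and thirty minutes at room temperature adds little. The shams also share that age difference, provided we sample them on the same schedule, so they would show the same false gain.

Next we have the basic end of the strip, where dithiothreitol becomes depleted during focusing and proteins can streak or reoxidise. Sp185/333 proteins generally lack cysteine, which makes disulfide artefacts a weak explanation. And with duplicates in mixed batches, we would need focusing faults to strike all six challenged samples while sparing their baselines and the shams. That is very unlikely.

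One thing the shams cannot cancel is the inoculum itself. Could we be seeing bacterial proteins? They would have to persist through dilution and clearance, bind nickel and cross-react with the antibodies strongly enough to produce several spots. That is also unlikely, and a lane of inoculum lysate would check it cheaply.

So, with comparable loading, we could say that bacterial challenge reproducibly changes the nickel-binding Sp185/333 repertoire in coelomic fluid, increasing basic forms of about 70 kDa beyond any effect of injection and sampling. We should call them newly detectable, since they may have been present at low levels before. We should also treat 70 kDa as an apparent size, because these proteins often run well above their predicted masses. The blots would leave open whether the change comes from new synthesis, release from cells, modification or multimerisation, and whether these forms bind the bacteria or are specific to that challenge.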